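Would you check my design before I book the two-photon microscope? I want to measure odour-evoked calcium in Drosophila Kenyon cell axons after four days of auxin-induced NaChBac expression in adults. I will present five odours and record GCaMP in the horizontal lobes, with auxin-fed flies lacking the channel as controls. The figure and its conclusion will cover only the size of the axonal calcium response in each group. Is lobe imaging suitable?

It is, because axonal calcium is the very quantity you want. Trouble comes when someone reads firing from it. After four days of adult NaChBac, Kenyon cell axons and dendrites give normal-looking calcium responses although spiking is strongly suppressed and learning impaired, so claims about firing require spike counts across current steps at that time point.

You are making no such claim. Use the same odours and imaging settings in both groups, calculate ΔF/F against the pre-odour baseline, and compare across flies. Book the microscope and report the results as axonal calcium responses.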